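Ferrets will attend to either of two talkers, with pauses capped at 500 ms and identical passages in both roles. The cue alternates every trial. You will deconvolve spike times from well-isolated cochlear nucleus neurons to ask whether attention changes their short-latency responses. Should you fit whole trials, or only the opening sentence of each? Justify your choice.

Model answer: Gradual electrode drift should not favour either condition, because the cue keeps alternating.

The design resembles those in which a large, slow signal leaks into the estimate of a quick one. That requires both sources to contribute to the measurement. At the scalp they do: half-second pauses evoke attention-dependent cortical responses, and deconvolution spreads these across zero lag, imitating a brainstem effect. Scalp EEG must therefore be zeroed during either talker's long silences.

Here the data are the firing times of identified brainstem neurons, to which no cortical voltage is added. If cortical feedback alters that firing, it is a real brainstem effect. The passages are also matched across roles. I would fit whole trials, pauses included, since the extra spikes give a more precise estimate.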